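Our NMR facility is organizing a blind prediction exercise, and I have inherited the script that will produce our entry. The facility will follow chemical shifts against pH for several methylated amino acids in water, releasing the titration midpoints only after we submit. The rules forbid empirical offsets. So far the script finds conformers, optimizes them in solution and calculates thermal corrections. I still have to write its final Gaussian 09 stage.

Those NMR midpoints are aqueous pKa values, so I need absolute accuracy. An IEF-PCM/UAKS template could build an upward bias of about two units into the whole batch. D-PCM should be half a unit to one unit more accurate, provided it explicitly compensates for solute charge lying outside the cavity.

My template will therefore read `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and append `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The parser must reject any output lacking compensation, because plain D-PCM loses the advantage. It will also require the cavitation, dispersion and repulsion terms. I am locking the basis and cavity, since empirical radii probably work best near their calibration conditions.

Water and hydronium will pass through that same template. After adding thermal corrections, the script will apply pKa = ΔG/1.364 − 1.74 to each proton transfer to water, using kcal/mol, 298 K and 1 M standard states.

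I cannot be sure the advantage extends to these derivatives. Before submitting, I will run both solvent variants on known analogues and examine their signed errors by group.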